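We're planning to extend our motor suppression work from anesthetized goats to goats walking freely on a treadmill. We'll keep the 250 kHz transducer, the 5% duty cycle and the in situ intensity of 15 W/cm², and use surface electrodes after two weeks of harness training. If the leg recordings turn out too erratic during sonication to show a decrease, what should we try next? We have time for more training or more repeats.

Before spending it on either, consider that your dose was settled in animals incapable of showing discomfort or surprise. Such a preparation can reveal injury, but it hides anything that needs a conscious subject. If a treatment provokes a response once the subject is awake, repetition won't average it away, because it arrives together with the treatment.

In your goats, that would mean extra muscle activity precisely when you hope to see less, and you could abandon a method that works.

I can only suspect this for goats, but it happens in sheep. Most shake their heads or move suddenly when awake at intensities that pass quietly and harmlessly under anesthesia, even after equipment training. The cause is unknown. Sheep typically settle at about a third of the original intensity, near 5 W/cm², and still show suppression there.

Check at the outset by filming each goat through ten-second sonications, mixed with dummy runs. Reactions confined to real sonication would support the suspicion. Lower the intensity and retest until that goat is undisturbed, treating the sheep figure only as a rough guide. Then match her off-target controls to that level, and check whether a reversible decrease appears in the leg opposite the target.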